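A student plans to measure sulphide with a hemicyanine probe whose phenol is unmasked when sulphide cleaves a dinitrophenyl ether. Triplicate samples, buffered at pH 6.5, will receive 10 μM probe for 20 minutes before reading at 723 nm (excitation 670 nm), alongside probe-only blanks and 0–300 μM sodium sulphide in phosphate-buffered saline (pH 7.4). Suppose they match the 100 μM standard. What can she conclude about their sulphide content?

She cannot conclude that they contain 100 μM sulphide, and they probably contain more. The samples and standards differ by 0.9 pH units, which can lower the sample signal in two ways. The released dye fluoresces mainly as its phenolate, so any extra protonation at pH 6.5 dims it, by an amount depending on its pKa. Cleavage also requires HS⁻, and with the pKa of H₂S near 7, that is roughly a quarter of total sulphide at pH 6.5, against about 70% at pH 7.4. Less probe will therefore react in 20 minutes. Blanks correct neither effect. She should prepare fresh standards in the pH 6.5 sample buffer and repeat the measurement.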